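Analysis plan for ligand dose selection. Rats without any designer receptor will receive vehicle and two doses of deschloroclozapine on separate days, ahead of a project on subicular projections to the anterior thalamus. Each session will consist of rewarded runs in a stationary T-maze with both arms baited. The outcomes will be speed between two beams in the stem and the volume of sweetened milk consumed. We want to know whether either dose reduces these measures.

We considered whether the maze needs to rotate. That matters when alternation accuracy is used to judge subicular or subicular-thalamic inhibition, since a stationary maze misses a memory deficit that turning it between sample and choice exposes. The present outcomes are stem speed and milk intake. They mean the same thing whether a rat selects its arm by room landmarks or by the arm's own features, so the usual apparatus is appropriate.

Dose order will be counterbalanced, with a constant injection-to-test interval and feeding schedule. For each session, we will calculate median speed and total intake. Each outcome will enter a mixed model with dose and session number as fixed effects and rat as a random effect. We will report each dose's difference from vehicle with a confidence interval and compare it with a largest acceptable reduction specified in advance. Arm choices will not be interpreted as evidence about memory.

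All sessions will use the stationary maze, and a dose will go forward if its intervals exclude an unacceptable reduction in both outcomes.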